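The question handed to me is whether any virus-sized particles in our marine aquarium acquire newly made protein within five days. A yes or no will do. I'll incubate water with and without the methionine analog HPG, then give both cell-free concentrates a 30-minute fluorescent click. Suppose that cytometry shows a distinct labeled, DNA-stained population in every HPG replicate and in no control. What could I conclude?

This is brief staining of objects near the detection limit. Such objects carry so few labels that many can slip beneath the threshold. Were I sorting virions for a broad survey, I'd start with six oxygen-free hours and 0.1 µM dye to reduce that loss.

Some particles may well be missed here too. But weak labeling hides positives, and cannot create a population that appears only with HPG. Finding more would leave my answer unchanged.

I could conclude that at least some virus-sized particles contain protein made during the incubation. I'll keep the 30-minute reaction and, given that result, report a yes.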